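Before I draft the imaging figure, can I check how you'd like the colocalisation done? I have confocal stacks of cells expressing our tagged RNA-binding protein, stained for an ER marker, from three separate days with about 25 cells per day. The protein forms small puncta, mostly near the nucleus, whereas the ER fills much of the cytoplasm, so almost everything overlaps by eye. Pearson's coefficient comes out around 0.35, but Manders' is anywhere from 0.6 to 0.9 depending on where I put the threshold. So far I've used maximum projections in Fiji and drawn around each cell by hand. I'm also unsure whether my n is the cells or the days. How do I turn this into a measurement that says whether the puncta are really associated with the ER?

I'd measure each punctum's distance to the ER and compare it with randomly placed puncta in the same cell. With ER filling so much cytoplasm, high overlap is expected by chance, and neither coefficient alone answers your question. Work on the original stacks, because maximum projections create overlap between objects at different depths.

Keep your hand-drawn outlines, but exclude the nucleus and the space above and below the cell. Detect puncta with 3D Objects Counter and segment the ER with one automatic rule, such as Otsu after background subtraction, checked on cells from each day. Then make a calibrated 3D distance map with the 3D ImageJ Suite and read it at each punctum's centre. Check channel alignment with multicolour beads and bleed-through with single-label controls first.

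For each cell, randomise the positions about 1,000 times, preserving distance from the nucleus and roughly the same height. This matters because ER is densest near the nucleus, so uniform scattering would make any perinuclear structure look associated. Report the observed minus expected fraction within a preset distance, say 200 nm, and check that the conclusion survives reasonable threshold changes. If the ER is too dense to segment, compare ER intensity at real and randomised positions instead.

Your n is the three days. Plot all cells coloured by day, overlay the daily means, and run a paired t test on observed versus randomised daily means, giving the effect size and confidence interval. Beside that, show a single optical section with an enlarged inset. A known ER-associated protein and an unrelated punctate marker make useful positive and negative controls.

Confocal resolution supports a claim of proximity, and the crowded perinuclear region may be inconclusive, so also examine peripheral puncta, where tubules are resolved. To argue for tethering, add live imaging showing puncta moving with the ER.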